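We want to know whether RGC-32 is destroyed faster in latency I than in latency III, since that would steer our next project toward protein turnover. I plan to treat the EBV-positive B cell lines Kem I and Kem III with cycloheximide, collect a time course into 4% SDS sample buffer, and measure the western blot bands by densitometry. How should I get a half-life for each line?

The usual approach is to lyse in plain SDS buffer and fit a decay curve, but that buffer can leave latency I cells with no RGC-32 band even at time zero. You would have nothing to fit. Adding 300 mM NaCl exposes a faint latency I band and strengthens the latency III signal.

Lyse every time point from both lines in 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue, 5% β-mercaptoethanol and 300 mM NaCl. Verify the weak Kem I band by knockdown.

Follow MYC too, since its rapid loss shows that the cycloheximide is working, and end the chase before cells start to die. Load equal cell equivalents and quantify unsaturated images. Normalize to a stable loading control and then to time zero. Plot the natural logarithm against time, and calculate half-life as ln(2)/k, where −k is the slope.

If RGC-32 reproducibly decays faster in Kem I, pursue turnover. If it holds steady in both lines while MYC falls, report a half-life longer than the chase and investigate synthesis next.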